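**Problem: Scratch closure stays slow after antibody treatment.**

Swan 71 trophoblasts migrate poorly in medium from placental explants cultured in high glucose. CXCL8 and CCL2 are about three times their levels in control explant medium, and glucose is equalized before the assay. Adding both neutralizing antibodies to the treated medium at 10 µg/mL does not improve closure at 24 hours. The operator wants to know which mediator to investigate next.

**Likely cause:** The usual test is a single high antibody dose, which also removes the baseline chemokine that trophoblasts seem to need. Too much signal and too little can both leave the scratch open, so this result excludes neither chemokine.

**Remedy:** Look for a dose that removes the increase and preserves the baseline.

1. Dilute the antibodies twofold from 10 to about 0.08 µg/mL, separately and as a pair, and include a zero.
2. Apply the whole series to scratches in treated and control medium. Match isotypes for total IgG in each, and include a serum positive control.
3. Express rescue from percentage closure as (treated with antibody − treated with isotype)/(control with isotype − treated with isotype).
4. Select the lowest dose approaching 1 that does not slow controls. Verify it and the flanking doses with other explant batches.

**Check:** Suspect over-neutralization if rescue vanishes as doses rise, controls slow and isotype is inert. If nothing rescues, test lower and intermediate doses before changing targets. This mechanism is inferred from sparse data, so test it with a recombinant chemokine series in control medium.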